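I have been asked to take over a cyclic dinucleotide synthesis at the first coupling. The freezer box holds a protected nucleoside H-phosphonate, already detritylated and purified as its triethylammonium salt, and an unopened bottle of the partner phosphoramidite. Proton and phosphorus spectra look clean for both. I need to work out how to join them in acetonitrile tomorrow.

My instinct is to add an activator and go, since the hydroxyl is free. But this salt may hardly dissolve in acetonitrile, and extra pyridinium trifluoroacetate or ethylthiotetrazole would not cure that. I will therefore run the acid and pyridine steps anyway, provided the protecting groups tolerate acid.

Per mmol of salt, I need 12 mL of dichloromethane, 10 equivalents of water and 12 mL of 6% dichloroacetic acid in dichloromethane. After ten minutes I add 18 equivalents of pyridine, evaporate, and co-evaporate three times with dry acetonitrile. I must not wash or column the residue, because the pyridinium dichloroacetate in it is probably my activator.

The checkpoint is whether it dissolves at about 0.4 M in dry acetonitrile. Only then do I add 1.3 equivalents of amidite in acetonitrile, diluting to 0.1 M, with no activator. Ten minutes later I look for phosphite near 140 ppm before oxidizing.

Support for this is thin, so if my salt dissolves freely at 0.1 M, I can try both routes on small portions.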